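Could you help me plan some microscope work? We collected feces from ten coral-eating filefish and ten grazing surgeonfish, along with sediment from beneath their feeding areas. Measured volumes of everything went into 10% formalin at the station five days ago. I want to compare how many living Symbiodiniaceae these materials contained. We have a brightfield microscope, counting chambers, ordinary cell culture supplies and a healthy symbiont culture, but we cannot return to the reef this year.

Each vial received a mixture of living symbionts and ones that had already died, and formalin preserved the shapes of both. Counting whole-looking cells would therefore probably inflate your answer. Fortunately, the two groups reportedly still respond differently to trypan blue after 10% formalin. Those alive when fixed stay golden-brown, while the others stain blue. Plan on staining your existing vials.

Start with your culture today, because the evidence for this is narrow and may not cover long storage. Kill a portion with heat, and fix killed cells, healthy cells and a half-and-half mixture. Match the samples' handling and, as nearly as possible, their time in fixative. You want blue, brown and an even split, respectively. Use these tubes to refine dye exposure and homogenization. Retreat to an intactness score only if the controls remain indistinguishable.

Next, break up each sample in a homogenizer for about five seconds, with the fumes contained. Filter through 120 µm and then 20 µm nylon, saving the liquid. Combine 300 µL with 200 µL of 0.4% trypan blue to reach 0.16%, and stagger the tubes so that each gets five minutes.

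Take eight hemocytometer readings per sample with the 20× brightfield objective. Include round, 6–12 µm cells showing organelles and a clear pyrenoid or accumulation body, and check their identity under greater magnification. Tally the colors separately.

The live fraction is brown/(brown + blue). Live density is brown cells per milliliter in the chamber × 5/3 × (fixed volume/original sample volume). Your replicates are individual fish and independent sediment samples. If a surgeonfish yields no cells, retain its zero in the density average and leave its fraction undefined.

Describe the outcome as estimated live cells at fixation. It omits fully digested cells, so it is no measure of gut survival, and showing cell division would require fresh material.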